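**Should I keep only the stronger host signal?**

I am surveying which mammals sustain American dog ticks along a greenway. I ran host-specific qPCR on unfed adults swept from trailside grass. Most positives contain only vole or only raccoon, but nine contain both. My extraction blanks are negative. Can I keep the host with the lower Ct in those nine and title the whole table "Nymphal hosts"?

**Best answer**

Keep both hosts, provided your assays do not cross-react, and change the title to "Larval or nymphal meal, stage unresolved."

That applies to your single positives too. These ticks fed once as larvae and once as nymphs, and DNA inside gut cells can last through both molts. Laboratory-reared *Ixodes ricinus* adults can reveal the first host about as readily as the second, and sometimes reveal only the first. Your title would credit animals that fed larvae with feeding nymphs. Neither Ct nor a hunch about host preference can date a meal.

Test each extract in triplicate, score each host once per tick, and report its detections over all host detections as a share of detected meals. Investigate any adult with three hosts for contamination or interrupted feeding. To identify nymphal hosts, collect feeding nymphs from trapped mammals.

Support for this carryover is slim and not every lab agrees, so see whether it occurs in dog ticks by assaying colony adults whose larval and nymphal hosts differed.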